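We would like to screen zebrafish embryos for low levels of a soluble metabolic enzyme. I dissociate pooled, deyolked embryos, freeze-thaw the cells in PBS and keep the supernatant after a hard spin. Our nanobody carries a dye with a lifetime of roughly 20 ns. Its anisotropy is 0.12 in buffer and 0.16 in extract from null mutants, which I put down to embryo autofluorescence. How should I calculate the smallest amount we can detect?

Digest DNA and RNA first, then calculate the limit. Even clear embryo extract contains both, and they can make unbound nanobody tumble as though partly bound. Add 5 mM MgCl2 and Benzonase-type nuclease before spinning, omitting EDTA. Try 90 minutes at 37 °C, or cooler if a blot shows target loss. These conditions come from mammalian cells, so compare null extract with and without enzyme and increase digestion until anisotropy stops dropping. Pursue autofluorescence if an excess remains. Your limit is 3.3 times the standard deviation of digested null blanks, divided by the calibration slope in that extract.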